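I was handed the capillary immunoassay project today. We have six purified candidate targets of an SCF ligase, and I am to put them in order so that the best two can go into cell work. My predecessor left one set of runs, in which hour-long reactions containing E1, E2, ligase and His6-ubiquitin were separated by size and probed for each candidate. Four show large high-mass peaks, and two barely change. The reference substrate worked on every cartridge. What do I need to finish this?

The ubiquitin needs attention first. His6 on ubiquitin can hold back one substrate badly and leave another alone. That happens in the tube, so capillaries will inherit the bias just as a blot would. Our reference may simply be insensitive. I can keep the four positives if they depend on ligase, but I can't trust their order or discard the other two.

My steps will be these.

1. I'll run both weak candidates and the reference with equal concentrations of untagged and His6-ubiquitin, holding the E2 and everything else fixed. A Flag-ubiquitin arm will help separate trouble with His6 from trouble with any tag.
2. If removing the tag helps only a weak candidate, the old order was biased. Similar gains for the reference would suggest a general tag or stock defect. With no gains, I'll look into E2 choice, folding, binding and priming modifications.
3. I'll rank all six using untagged ubiquitin at 75 µM, with 0.2 µM substrate, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C. Aliquots go into SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes.
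4. I'll try Cdc34 and UbcH5b separately, since their speed and products can differ. If UbcH5b is slow, I'll use 1 µM E2 and 150 nM ligase across that series.
5. Using the substrate antibodies, I'll integrate each unmodified peak, U, within the linear range. Conversion is 1 − U(t)/U(0), and my score is its initial slope minus the slope without ligase. Product peaks from different antibodies aren't comparable.

Could I skip the acidic candidates? No, because charge repulsion is an untested explanation. Support for the effect is narrow and qualitative, so I can't predict its size or assume Flag is safe. Whichever two win, the cell work must still show that the ligase regulates them.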